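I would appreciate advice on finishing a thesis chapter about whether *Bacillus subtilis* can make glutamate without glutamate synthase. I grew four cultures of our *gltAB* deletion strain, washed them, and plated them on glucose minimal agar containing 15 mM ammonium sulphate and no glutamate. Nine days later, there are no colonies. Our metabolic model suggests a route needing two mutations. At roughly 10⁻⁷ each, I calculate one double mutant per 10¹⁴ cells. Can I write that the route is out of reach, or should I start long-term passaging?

Calling the route unreachable would mistake a property of your agar for a property of the organism. Your ammonium level suits the native pathway. A replacement such as aspartase running backwards can need several times more, so the right mutants could have been plated and never grown.

Your calculation also assumes that both mutations must be present at plating. With abundant ammonium, one may suffice, with the second merely improving growth. The parent may also divide a little and acquire mutations on the plate, although that explanation is inferred. Change the medium before you start passaging.

1. Pour glucose minimal agar with 134 mM ammonium sulphate, which is 268 mM ammonium, and 74 mM urea. This is the step that matters most. Alongside it, pour your present recipe and versions with each addition alone. Include an osmotically matched control without extra nitrogen to test for osmotic effects.
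2. Spread about 10⁷ washed cells per plate and keep them at 37°C for at least eight days.
3. Pick colonies as they appear. Expect mutants lacking the aspartase repressor AnsR from around day three, and keep later colonies because they can carry amplifications. Add glucose to any LB used for maintenance, since fumarase mutants grow poorly without it.
4. Sequence the isolates, examining coverage as well as variants.
5. Rebuild the mutations individually and in combination. Measure growth rates beside the wild type over about 0–300 mM ammonium. Even if a finished strain grows on your old recipe, that does not show that the recipe could have selected it.
6. Delete aspartase from the parent and repeat whichever selection worked. If suppressors vanish, they depend on that route under those conditions.

Should all the plates remain empty, raise ammonium as far as the wild type tolerates before trying more cells or passaging. For now, your chapter can say only that none were recovered at 15 mM ammonium sulphate.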